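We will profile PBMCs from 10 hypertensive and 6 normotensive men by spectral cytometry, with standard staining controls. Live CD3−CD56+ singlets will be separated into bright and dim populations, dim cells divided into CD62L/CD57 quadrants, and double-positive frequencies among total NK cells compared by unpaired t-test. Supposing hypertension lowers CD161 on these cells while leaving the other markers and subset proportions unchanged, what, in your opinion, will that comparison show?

The comparison should show no significant difference, apart from the usual 5% chance of a false positive. CD161 plays no part in defining either the CD62L+CD57+ dim cells or the total NK denominator, so lowering it moves no cells between gates.

Quadrant placement could misassign borderline cells, since CD62L staining is often continuous. To create a group difference, however, the gates or the distributions of those markers would have to differ between groups. Here the distributions are unchanged, so common, control-based gates will misassign cells equally in both. The expected null result therefore holds, and seeing the real effect requires comparing CD161 intensity or positivity within the double-positive population.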